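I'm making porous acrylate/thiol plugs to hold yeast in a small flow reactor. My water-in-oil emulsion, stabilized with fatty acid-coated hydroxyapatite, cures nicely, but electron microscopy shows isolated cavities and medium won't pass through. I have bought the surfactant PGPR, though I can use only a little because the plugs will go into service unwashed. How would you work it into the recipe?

Most people would first blend the PGPR into the oil with the particles. That can prevent a stable emulsion, probably because it changes how the particles are wetted. Stirring it into the finished emulsion preserves stability, but a small dose may leave your cavities sealed. I would put it in just ahead of the last water addition.

Disperse initiator and 8.5 wt% particles in the monomers. Separately, thin the PGPR (2.5 wt% of monomer) with its own weight of your recipe's thiol. Measure enough 1% w/v calcium chloride for about 68% of the total volume, and split it into thirds.

Shake in two thirds, one at a time, using 25-second bursts. Add the thinned PGPR, follow with the remaining water, shake until uniform, and cure. Use your hands or a slow reciprocating shaker, as a centrifugal mixer may not emulsify this mixture.

Experience differs between labs, so also make plugs with the same dose added first and last. Look for windows on fracture surfaces, then check flow and yeast viability, since interconnection may be modest.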